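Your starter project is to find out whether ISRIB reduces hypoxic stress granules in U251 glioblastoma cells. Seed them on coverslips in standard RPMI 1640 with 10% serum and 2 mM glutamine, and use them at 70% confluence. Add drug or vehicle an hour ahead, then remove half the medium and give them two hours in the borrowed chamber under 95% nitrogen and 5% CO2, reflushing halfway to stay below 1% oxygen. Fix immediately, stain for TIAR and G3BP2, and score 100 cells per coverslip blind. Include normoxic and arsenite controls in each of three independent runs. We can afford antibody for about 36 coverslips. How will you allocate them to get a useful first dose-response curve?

I can only measure inhibition if the vehicle-treated cells make granules, and I am not sure they will. ISRIB counters the effects of eIF2α phosphorylation, but two hours of hypoxia may produce little of it in glycolytic cells supplied with glucose, glutamine and serum. Removing half the medium speeds equilibration, yet oxygen dissolved in the liquid and plastic will still shorten the real exposure. I risk spending every coverslip on a flat line at zero, with arsenite showing only that the cells and stain work.

Granules could dissolve on reoxygenation, but immediate fixation should cover that. Two markers and blind scoring protect me from counting stray puncta, and an hour is ample for ISRIB to enter. I am a little more concerned that strong stress can override the drug, so simply making the hypoxia as harsh as possible could also flatten the curve. I want the shortest exposure that gives a clear response.

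Because the independent run is my replicate, extra doses are worth more than duplicates of each dose. The exception is hypoxic vehicle, which anchors every comparison.

I will spend six coverslips on a drug-free pilot: one normoxic, one arsenite, two at two hours of hypoxia and two at four hours, exposed separately so that the chamber stays closed. I will take the shorter exposure if roughly 30% or more of cells have double-positive granules over a low normoxic background, and the longer one if only it qualifies. The remaining thirty then make three runs of ten, each with one normoxic vehicle, one normoxic top dose, one arsenite, two hypoxic vehicles and five hypoxic coverslips at 2, 8, 30, 125 and 500 nM ISRIB, all at matched DMSO. If neither exposure qualifies, I will save that antibody until the induction conditions have been reworked.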